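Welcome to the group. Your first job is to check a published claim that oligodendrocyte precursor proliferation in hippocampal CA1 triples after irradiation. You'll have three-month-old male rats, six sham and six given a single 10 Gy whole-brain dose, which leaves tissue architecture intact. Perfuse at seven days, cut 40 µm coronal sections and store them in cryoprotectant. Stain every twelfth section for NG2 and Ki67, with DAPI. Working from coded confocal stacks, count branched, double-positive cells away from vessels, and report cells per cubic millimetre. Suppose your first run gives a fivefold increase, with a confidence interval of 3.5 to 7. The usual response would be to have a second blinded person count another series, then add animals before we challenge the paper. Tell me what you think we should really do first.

Let's start with what a recount would buy us. The stacks were coded, so observer bias is an unlikely explanation, and an interval of 3.5 to 7 makes the increase itself convincing. The published threefold estimate has its own uncertainty, so we may not even disagree with it. More animals would narrow our interval, but only around whatever we are actually counting.

Could irradiation have shrunk the tissue and raised the density? To turn threefold into fivefold, we would need about a 40% volume loss, which is hard to square with intact architecture. Pericytes also carry NG2, but counting branched cells away from vessels largely deals with them. Ki67 can persist in some damaged, arrested cells, which limits what we can say about completed divisions, but first we need to know whose nuclei these are.

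In a sham brain, a branched NG2 cell away from a vessel is almost always an oligodendrocyte precursor. Our irradiated brains, however, are also responding to injury. Activated microglia and macrophages can divide and can display NG2 after injury, and microglia are branched and sit in the parenchyma. They could therefore pass every one of our counting rules, mainly in the irradiated group. Intact architecture makes a large macrophage influx less likely, but it doesn't exclude activation of resident microglia. We don't know that this has happened, yet a second counter and new rats would both reproduce the error if it had.

Fortunately, we have eleven unused series in cryoprotectant. I'm fairly confident our best first step is to stain one from the same twelve rats for NG2 and Ki67 together with Olig2 and Iba1. Still working blind, we recalculate the increase using only the double-positive cells that have Olig2 and lack Iba1, and let that number decide whether we have anything to challenge.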